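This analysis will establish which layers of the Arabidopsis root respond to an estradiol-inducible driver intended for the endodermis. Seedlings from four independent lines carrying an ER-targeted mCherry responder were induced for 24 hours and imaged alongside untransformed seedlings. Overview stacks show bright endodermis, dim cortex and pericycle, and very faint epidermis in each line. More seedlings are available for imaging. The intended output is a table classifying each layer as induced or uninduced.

The dim layers flank the brightest one and fade with distance from it, as they would if a protein were spreading. An ER-mCherry construct can yield some free mCherry, which at about 27 kDa moves through plasmodesmata. Thresholding against untransformed roots would count recipient cells as induced, and all four lines could repeat the error because they share the construct. Classification will therefore rest on localization within cells.

1. We will acquire thin confocal sections at high magnification through nuclei in every dim layer. Exposure will suit the dim cells, even if the endodermis saturates, and the endodermis will be imaged separately at lower exposure.

2. We will score each layer separately. A network with a ring around a dark nucleus will be scored as ER signal, and a filled nucleus and cytoplasm as free protein. Haze that ignores cell outlines will be recorded as probable optical spillover.

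3. Using unsaturated images at matched settings, we will plot intensity against distance from the endodermis. A decline in nuclear and cytoplasmic signal will point to movement. A decline alone will decide nothing, because transcription can also be graded.

4. Only cells with clear ER signal will be classified as induced. Cortex cells near the initials they share with the endodermis will be flagged for possible inheritance of protein. Cells with only free signal will be listed as probable recipients in which weak expression is not excluded.

5. We will image ER-targeted CFP under the same driver at comparable sensitivity. Loss of the halo will indicate a probable mCherry artifact. RNA in situ hybridization will provide an independent test if the boundary remains uncertain.

No intensity cutoff or correction factor will be applied, because the mobile fraction and its range have not been quantified. Removing a possible internal start codon is an unproven remedy and will not replace these checks.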